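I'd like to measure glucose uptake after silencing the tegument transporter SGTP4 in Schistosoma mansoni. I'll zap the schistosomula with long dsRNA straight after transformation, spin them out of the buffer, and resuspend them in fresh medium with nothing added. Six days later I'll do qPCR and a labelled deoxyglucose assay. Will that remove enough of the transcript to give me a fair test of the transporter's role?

Expect about half the transcript to survive, which could hide an uptake defect. Strong silencing needs dsRNA in the medium, and your spin discards it. Unpulsed larvae kept in 30 µg/ml long dsRNA for six days lose more than three quarters of a tegument transcript. Not every lab gets the same outcome, so try that beside your protocol on two or more batches, with irrelevant-dsRNA controls for each and qPCR on day six. If soaking lowers SGTP4 enough and at least matches the pulse, do your uptake assays on soaked worms.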